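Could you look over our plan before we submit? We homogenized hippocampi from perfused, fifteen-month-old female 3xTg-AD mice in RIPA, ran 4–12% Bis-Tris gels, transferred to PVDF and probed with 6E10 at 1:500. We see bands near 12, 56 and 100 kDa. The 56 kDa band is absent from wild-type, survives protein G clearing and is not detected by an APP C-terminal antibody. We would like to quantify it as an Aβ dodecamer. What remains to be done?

The essential missing sample is a mouse expressing human tau without human APP. Such lysate can give a 6E10 band at about 55 kDa, possibly through cross-reaction with tau. That band would pass every check you describe, and could account for your whole dodecamer signal.

1. Obtain hippocampus from rTg4510 or JNPL3 mice, which share your P301L mutation. Match age and RIPA extraction, and tau isoform and expression where possible. PS19 carries P301S in an isoform that may migrate differently.

2. Load it beside your samples, together with an APP transgenic lacking human tau, a background-matched wild-type and synthetic Aβ. Probe with 6E10 as before.

3. Incubate a duplicate, including the tau-only lysate, with secondary alone. IgG heavy chain runs close by, at about 50 kDa.

4. Probe another duplicate for total human tau and compare position and intensity. An empty tau-only lane on the 6E10 blot is reassuring only if it contains at least as much tau as your samples.

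5. Interpret that lane first. Any band there cannot be human Aβ. If it requires 6E10, is missing from wild-type and lines up with tau, suspect cross-reactivity and leave your matching band out of Aβ totals until identified. Do not subtract the control intensity, because tau levels vary between lines.

6. Split a 3xTg-AD lysate for tau immunodepletion and mock depletion, confirm that tau was removed, and reblot. Selective loss of the band points toward tau. Also test whether Aβ40 or Aβ42 end-specific antibodies recover it, which would support Aβ.

7. Distinguish any bands confined to APP-expressing lines from APP and its fragments. Your 12 kDa band could well be C99.

These are reasoned precautions. The concern comes from an incidental observation in PS19, unconfirmed by depletion or mass spectrometry, so your band may still prove to be Aβ.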